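Dear student,

A short tail of histidines is supposed to catch the enzyme ACE2 on a nickel column. Yet after days in insect cell culture, much of the protein has no such tail, probably having nibbled it off itself. The poor catch is easily blamed on poor expression.

Likewise, respiratory syncytial virus kept as antigen spontaneously loses the original fold of its F protein during a few days' refrigeration. The protein remains, but in a different shape. Neither preparation stays as the cells delivered it.

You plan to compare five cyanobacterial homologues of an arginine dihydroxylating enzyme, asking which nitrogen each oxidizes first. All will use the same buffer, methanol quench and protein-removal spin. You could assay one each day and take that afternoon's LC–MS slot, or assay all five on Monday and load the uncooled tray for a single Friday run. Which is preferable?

Those days in the tray give your dihydroxy product the same opportunity to change. It could dwindle into singly hydroxylated isomers, making selective homologues seem careless about where they begin.

Take the daily slots, keeping each delay short and equal. Nδ,Nω-dihydroxyarginine probably slips back to monohydroxyarginine unaided, so disabling the enzyme, which rescues ACE2's tag, won't help you. The rate in your buffer is unknown. Spike the first day's supernatants with an internal standard, measure them fresh, and return to them after hours, a day and a week at room temperature. Any isomer that builds up while dihydroxyarginine fades needs independent evidence before you credit it to an enzyme.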